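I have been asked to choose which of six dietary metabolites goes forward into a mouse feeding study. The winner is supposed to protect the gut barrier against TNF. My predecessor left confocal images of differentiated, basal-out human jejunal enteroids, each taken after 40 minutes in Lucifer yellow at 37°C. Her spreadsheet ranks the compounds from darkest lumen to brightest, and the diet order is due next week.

Before ordering anything, I need to ask what makes these lumens bright. Their apical pumps face inward, and one of them, probably BCRP, can concentrate this dye behind healthy junctions. Our darkest candidate might therefore worsen leakage or simply block transport. I could spend the whole animal budget on the wrong compound.

Support for this behavior is thin and reports conflict, so I will first see whether our untreated cultures accumulate dye, and whether Ko143 reduces it.

If they accumulate it, I will repeat the screen as a retention assay. That means loading at 100 µM and 37°C for about 30 minutes, then following roughly 40 enteroids per condition for 90 minutes in calcium-containing medium. With R as lumen intensity over bath intensity, retention is R(t)/R(0), timed from the end of loading. Thirty minutes in excess EDTA should then collapse the signal. Untreated and EDTA values will set my cutoff.

I will rank compounds by the fraction that load, retain and release despite TNF, flagging nonloaders as unresolved. The winner must also hold dye after bath washout, since continued pumping could disguise a leak.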